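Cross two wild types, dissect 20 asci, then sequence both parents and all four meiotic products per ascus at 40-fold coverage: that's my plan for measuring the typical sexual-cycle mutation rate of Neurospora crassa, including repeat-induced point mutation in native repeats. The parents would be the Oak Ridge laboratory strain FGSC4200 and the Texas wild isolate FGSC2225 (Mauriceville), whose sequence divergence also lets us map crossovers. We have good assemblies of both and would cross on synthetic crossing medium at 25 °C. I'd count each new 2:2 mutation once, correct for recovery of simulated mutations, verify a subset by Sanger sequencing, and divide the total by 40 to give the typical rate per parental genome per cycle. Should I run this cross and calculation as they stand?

A mutation fixed in one parental nucleus before premeiotic replication appears in two of the four products. Counting each 2:2 event once is therefore appropriate, and 20 asci represent 40 parental genomes. Repeat-induced point mutation (RIP) acts in this premeiotic period. Repeats are difficult to map, but good assemblies, 40-fold coverage, simulated recovery and Sanger checks address missed and false calls. The medium and temperature are standard crossing conditions.

The Mauriceville parent supplies markers for crossovers, but it also supplies half of the DNA being mutated and its own alleles of the machinery that mutates it. RIP acts within each haploid nucleus before fusion, on duplications of sufficient length and similarity. Old, heavily mutated repeats are poor targets, whereas a few recent duplications can attract many mutations. Divergent strains can therefore differ greatly in both available targets and RIP efficiency, and Oak Ridge is no more guaranteed to be typical than Mauriceville.

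Because RIP is expected to dominate the count, this could change the answer substantially. If one parent mutated at a tenth of the other's rate, dividing by 40 would give 55% of the higher rate and 5.5 times the lower one, describing neither. Assigning mutations to their parent would expose such an asymmetry, but would not show which value was typical or whether it depended on the partner. More asci would only refine the mean for this pair.

The calculation thus gives a valid average for this cross, without establishing a typical rate for the species. The asci should instead be spread over several crosses between unrelated wild types, including this pair, with rates reported by parental genome and their spread given alongside the overall estimate.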